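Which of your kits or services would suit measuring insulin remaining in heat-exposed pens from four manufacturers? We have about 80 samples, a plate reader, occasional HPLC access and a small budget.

I don't sell kits or services, but I'd choose reversed-phase HPLC. ELISAs can count degraded insulin as intact and respond differently to each analogue, and pens need enormous dilutions.

Use a C18 column at 214 nm, following the pharmacopoeial method for each insulin. Dilute U-100 products about 1:5 in 0.01 M HCl, first mixing and clarifying suspensions with acid as the monograph directs. Compare with refrigerated pens of the same product, ideally the same lot. Allow roughly three to four instrument days, keeping samples refrigerated until your slot.

If access is too tight, ask a university core facility for a quote. Alternatively, screen by an ELISA validated for each analogue and confirm a subset by HPLC. Your plate reader can also flag fibrils with thioflavin T, if it reads fluorescence.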